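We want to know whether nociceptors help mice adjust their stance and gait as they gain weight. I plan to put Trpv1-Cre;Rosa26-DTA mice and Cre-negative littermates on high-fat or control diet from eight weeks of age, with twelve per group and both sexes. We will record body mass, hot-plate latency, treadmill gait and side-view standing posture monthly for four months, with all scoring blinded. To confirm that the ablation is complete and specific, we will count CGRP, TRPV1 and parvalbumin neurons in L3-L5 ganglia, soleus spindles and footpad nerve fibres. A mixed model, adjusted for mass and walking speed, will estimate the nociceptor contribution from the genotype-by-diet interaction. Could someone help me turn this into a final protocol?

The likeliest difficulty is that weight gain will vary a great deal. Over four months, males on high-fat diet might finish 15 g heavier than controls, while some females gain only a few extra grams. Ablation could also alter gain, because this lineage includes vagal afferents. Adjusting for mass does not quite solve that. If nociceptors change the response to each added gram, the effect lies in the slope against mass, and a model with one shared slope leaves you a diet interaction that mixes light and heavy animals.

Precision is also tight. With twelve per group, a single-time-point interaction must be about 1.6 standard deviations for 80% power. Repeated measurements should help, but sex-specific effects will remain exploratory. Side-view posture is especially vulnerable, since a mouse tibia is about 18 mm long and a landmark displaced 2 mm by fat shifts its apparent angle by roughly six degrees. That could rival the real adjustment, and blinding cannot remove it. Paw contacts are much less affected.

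Even a precise effect needs the right cause. Which proprioceptors could be missing without your histology showing it? Those of the trunk could, since you sample a calf muscle and ganglia that mainly serve the hindlimb, and the trunk must support the added weight. Nothing in the design predicts selective damage there. However, there is some experimental evidence, though not much, that Trpv1-Cre marks some back-muscle proprioceptors during embryonic life, which adult TRPV1 staining cannot reveal. How many DTA kills, and whether posture suffers, remain open.

Before starting the diets, stain erector spinae from a few mice of each genotype for VGLUT1 and neurofilament, and count innervated spindles and tendon organs in matched regions. Add parvalbumin counts from T6-T9 ganglia, kept apart from the lumbar ones. Then run the cohort with stance width as the primary outcome, testing genotype by mass gained. If the back counts are low, report a combined sensory deficit, because the design could not isolate the nociceptor contribution.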